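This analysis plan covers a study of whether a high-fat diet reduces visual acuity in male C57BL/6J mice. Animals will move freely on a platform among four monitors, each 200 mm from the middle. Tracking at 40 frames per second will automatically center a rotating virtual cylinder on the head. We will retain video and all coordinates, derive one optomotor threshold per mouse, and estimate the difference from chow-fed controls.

A hasty analysis would treat every head movement as spontaneous or as a response to stripe rotation, when some could be reactions to recentering. Mice appear agitated when the cylinder relocates too rapidly, and their jerks sometimes sustain a run of further relocations. An effect on acuity estimates is not established, but the scored behavior can be disturbed. Startle at the rapid movement is the favored explanation, with tracking-error jumps a possible alternative.

We will therefore low-pass filter the recentering. This halts such runs and gives normal acuity values, although it has not been demonstrated to outperform improved tracking.

1. The cylinder's center will equal the mean head position over the most recent N frames. Neither stripe rotation nor the head angles used for scoring will enter this filter.
2. We will choose N before the diet comparison, using live pilot mice because playback cannot react to the display. Head and center logs will be inspected for a shift, a subsequent jerk and a further shift.
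3. We will increase N in small steps until those runs cease. Twenty frames, half a second here, is a workable value, but behavior will determine the choice.
4. We will report the approximate upper error in spatial frequency as head-to-center offset divided by screen distance. An offset of 12 mm would correspond to about 6%.
5. A few mice will receive repeated, interleaved one-minute trials with filtered following, unfiltered following and a fixed center. Isolated startles and runs will be counted on video, since tracker mistakes can imitate jerks. Agitation with a fixed center will first prompt a search for other disturbances. Otherwise, N will be raised if needed until filtered trials are equally calm. This check addresses whether the filter helps, without identifying the trigger.

We will freeze the smallest N meeting these conditions and use it to collect every threshold in both diet groups.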